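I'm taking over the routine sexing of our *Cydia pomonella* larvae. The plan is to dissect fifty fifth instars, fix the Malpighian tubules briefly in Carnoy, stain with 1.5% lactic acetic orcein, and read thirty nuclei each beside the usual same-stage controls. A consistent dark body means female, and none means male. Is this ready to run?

A speck of precipitate might mimic the body, but it wouldn't recur inside thirty nuclei.

What makes me pause is trusting a negative late in development. If a marker dwindles with age, its bearers slip into the other category. In *Lobesia botrana*, another tortricid, the W body is obvious in third instars but tiny or absent in fifth, so females can pass for males, and one needs younger larvae or the gonads.

That error requires a species whose body becomes inconspicuous as ploidy rises. Mine is codling moth, where it is known to stay large and single in highly polyploid nuclei. Fifth instars are suitable material, so I'll run the plan as written and score the negatives as males.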